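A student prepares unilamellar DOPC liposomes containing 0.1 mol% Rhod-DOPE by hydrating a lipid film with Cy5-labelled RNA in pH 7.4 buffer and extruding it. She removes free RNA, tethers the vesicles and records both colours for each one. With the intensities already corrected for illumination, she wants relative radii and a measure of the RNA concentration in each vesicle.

Most people would take the square root of rhodamine brightness as relative radius, and here that is right. It fails in ionizable-lipid nanoparticles, where premixed Rhod-DOPE follows volume, probably because cationic lipid draws the anionic dye inside during acidic mixing. These DOPC vesicles have a watery interior and no cationic lipid, so the dye stays in the single bilayer.

Bilayer area grows as r², so rhodamine intensity gives r₂/r₁ = (I₂/I₁)^(1/2). Enclosed volume then grows approximately as I^(3/2). She should divide each Cy5 signal by I^(3/2) to obtain relative RNA concentration.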